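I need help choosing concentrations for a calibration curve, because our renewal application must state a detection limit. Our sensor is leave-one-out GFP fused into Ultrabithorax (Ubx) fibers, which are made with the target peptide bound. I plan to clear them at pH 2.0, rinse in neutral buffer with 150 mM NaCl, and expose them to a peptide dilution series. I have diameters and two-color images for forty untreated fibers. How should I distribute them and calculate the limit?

Change the fiber preparation first, or your curve may be flat at every dose. At 150 mM NaCl, the acidic rim of the emptied pocket is likely to cling to positively charged Ubx upon neutralization. You would mistake inaccessible sites for poor sensitivity.

Use 100 mM glycine-HCl, pH 2.0, followed by three washes in 100 mM sodium phosphate, pH 8.0, and include 1.25 M NaCl throughout. Stay within 1.0–1.25 M. Half-molar salt will not rescue binding, and 1.5 M raises the blank, which also ruins a detection limit.

Spend a few fibers confirming that 120 µM peptide gives more signal than buffer alone. Incubate overnight at 25°C in 100 mM phosphate and 0.5 M NaCl, pH 8.0. Then distribute the rest among replicate blanks and threefold dilutions, keeping some untreated. Normalize green intensity to diameter and blue dityrosine fluorescence, then to the untreated fibers. Estimate the limit where the curve crosses the blank mean plus three standard deviations.

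Rebinding is established only for one cycle at high peptide concentration, so promise no figure until you have measured it.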